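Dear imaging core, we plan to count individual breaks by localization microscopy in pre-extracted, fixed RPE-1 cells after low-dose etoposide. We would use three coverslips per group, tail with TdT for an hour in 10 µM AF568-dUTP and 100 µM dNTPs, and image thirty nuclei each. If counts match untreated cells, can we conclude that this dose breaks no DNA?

Your label must share an enzyme with unlabelled rivals. Whenever users divide a limited supply, some may get too little to register. A fungus growing densely, for instance, barely colours in response to a nearby bacterium, possibly because each cell receives too little of its signal.

Here natural nucleotides probably win most of TdT's additions, leaving some tails without dye. Counts will run low, so a small real increase could pass for none.

Ordinary TUNEL conditions lose individual breaks. Please use 50 µM dye-dUTP against 10 µM total dNTPs for about 12 hours at 37 °C, dark and humidified. Include no-TdT and known-damage controls, and report a flat result only as no detectable increase.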